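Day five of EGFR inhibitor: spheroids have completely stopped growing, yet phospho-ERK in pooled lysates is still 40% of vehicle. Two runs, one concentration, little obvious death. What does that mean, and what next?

Most likely the drug is cytostatic and has pushed ERK below the level needed for proliferation. Growth can stop well before phospho-ERK disappears, and what remains may be keeping the cells alive. One concentration at one late time can't tell you where that 40% comes from, but I'd consider these sources in order:

- ERK may have rebounded as feedback relaxed and receptors such as HER3, MET or FGFR took over. You would see a deep early drop, then recovery with phospho-EGFR still off. Cotreatment with a MEK or SHP2 inhibitor should blunt it.
- Some ERK activity may never have depended on EGFR. That gives a steady plateau across time and higher doses, which may fall with less serum or added growth factor.
- EGFR may be incompletely inhibited through low dose or drug loss. Phospho-EGFR would persist, and more or fresher drug should lower both signals.
- The lysate may be averaging silent and active cells. Staining sections for phospho-ERK and Ki-67 would reveal a protected core or resistant pockets.

Next, blot phospho-EGFR, phospho-ERK, phospho-AKT and their totals at 2, 24 and 120 hours, using your current concentration and tenfold either side, refreshed every two to three days. AKT matters because its loss could also explain the arrest. On day five, give spare treated wells two hours of fresh inhibitor or 30 to 100 nM trametinib. This is the quickest discriminator: if fresh inhibitor removes the signal, exposure was inadequate, whereas if only trametinib does, another input is likely. Include size-matched vehicle spheroids, since large controls develop quiet cores that distort the comparison.

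In parallel, measure EdU and cleaved caspase-3, because constant size can hide balanced division and death. Wash the drug out of some wells and follow them for a week, with regrowth indicating reversible arrest.

Finally, compare each drug alone with the combination, using about 10 nM trametinib. If arrest turns into death, the residual ERK was probably supporting survival. If growth inhibition doesn't track phospho-EGFR, check it with an unrelated EGFR inhibitor.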